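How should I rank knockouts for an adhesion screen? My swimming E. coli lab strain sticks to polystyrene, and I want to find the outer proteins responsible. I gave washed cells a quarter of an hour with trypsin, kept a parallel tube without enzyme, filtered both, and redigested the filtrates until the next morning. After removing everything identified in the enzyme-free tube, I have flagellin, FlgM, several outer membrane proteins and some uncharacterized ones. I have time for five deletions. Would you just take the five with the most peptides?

Best answer: Rebuild the list before ranking it, because your filter does not remove secreted proteins reliably. Washed cells sitting briefly in buffer can yield almost no detectable exported protein, while the same cells with trypsin yield plenty to identify. Redigestion makes poor cleavage an unlikely explanation for the blank, but it cannot supply protein that never reached the filtrate.

FlgM is your warning sign. It is a soluble regulator exported through the flagellum. Deleting it could alter adhesion by disturbing flagellar gene expression, and you might then wrongly conclude that you had found an adhesin.

Go back to the unfiltered identifications and assign each to the anchored, secreted or cytoplasmic group. Describe trypsin-only secreted proteins as recovered in a protease-dependent way. Compare ribosomal proteins and EF-Tu between tubes to spot lysis. Spend your deletions on anchored candidates, and seek separate localization evidence for the uncharacterized ones.

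The behavior is thinly documented, and its cause is unknown. Immunoblotting pellets and supernatants would help you follow FlgM release in your strain.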